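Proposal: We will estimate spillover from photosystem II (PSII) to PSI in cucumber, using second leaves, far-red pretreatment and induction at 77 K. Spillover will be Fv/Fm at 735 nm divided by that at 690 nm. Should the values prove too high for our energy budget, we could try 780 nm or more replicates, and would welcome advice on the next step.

Review: The calculation treats one wavelength as belonging to one emitter. When another contributes, and changes during the run, its change is booked to the target. In silk gels containing tissue matrix, for example, the matrix's glow fades during crosslinking, possibly by oxidation, and masks the rise being measured.

Your background, direct PSII emission, rises instead, exaggerating spillover in every replicate. Nor will 780 nm rescue you. In leaves the PSI band dies away sooner than PSII's smooth tail, so purity peaks near 750 nm and then deteriorates.

Make the next step a scan. On fresh, matched discs, obtain R = Fv/Fm at 690 nm and at 10 nm intervals over 730–780 nm, and record the Fm spectrum. Move PSI detection to the bottom of the trough. Some PSII remains even there, so fit R = γR690 + (1 − γ)RI, with γ = (a + bλ)/Fm as its share and RI as pure PSI's ratio. Enter (R/R690 − γ)/(1 − γ) in your budget.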